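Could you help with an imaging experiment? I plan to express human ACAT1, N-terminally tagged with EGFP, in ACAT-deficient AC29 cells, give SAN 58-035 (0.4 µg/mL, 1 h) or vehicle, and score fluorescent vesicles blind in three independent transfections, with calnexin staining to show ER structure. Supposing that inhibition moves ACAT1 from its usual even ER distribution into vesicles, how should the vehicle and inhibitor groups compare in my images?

Let's start with what we can see. AC29 cells lack functional ACAT1 of their own, so the EGFP signal follows essentially all the enzyme the inhibitor can act on. Our dose is roughly 0.9 µM, a reasonable inhibitory concentration, and an hour allows this lipophilic compound to reach the ER.

Could the tag produce puncta by itself? ACAT1 oligomerizes and EGFP dimerizes weakly, so heavy expression can draw ER membranes into bright whorls. To erase our comparison, these would have to crowd most vehicle cells, whereas they usually affect the brightest ones. Both groups share that background, and we can score moderately expressing cells over the same brightness range.

Could the drug simply fragment the ER, making any resident protein look vesicular? That would take widespread structural damage, which is unlikely after this brief, modest exposure. Our calnexin channel would also reveal it, because the network itself would break up.

So, on your supposition, we should see more EGFP-positive vesicles per cell, and more cells containing them, in the inhibitor group. Vehicle cells should show a fine reticular pattern and nuclear envelope rim that overlap calnexin, with few puncta. Treated cells should show discrete bright spots, probably over some remaining ER fluorescence, while calnexin stays largely reticular. The size of the difference may vary with expression, but its direction should hold across the three transfections.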